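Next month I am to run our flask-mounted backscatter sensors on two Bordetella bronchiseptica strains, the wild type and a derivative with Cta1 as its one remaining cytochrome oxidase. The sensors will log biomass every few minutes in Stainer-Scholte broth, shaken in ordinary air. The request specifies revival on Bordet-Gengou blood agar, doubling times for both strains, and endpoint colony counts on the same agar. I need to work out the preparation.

Above all, I must restreak on Stainer-Scholte agar before anything goes into liquid. Coming directly from blood agar, the mutant may give me a flat baseline, and frequent logging cannot rescue a culture that never starts. After the intermediate plate it grows, with an established doubling time near the wild type's.

Could I simply scrape up more cells? That might work if the blood-agar colonies are merely short of viable bacteria. If the mutant's gene expression leaves it poorly prepared for the new medium, a bigger scrape might achieve nothing. I would rather rely on the passage.

Everything will be at 37°C. The mutant gets at least three days on blood agar, and then both strains go onto Stainer-Scholte agar so that their handling matches. From those colonies I will grow 18-hour starters in supplemented broth, dilute to OD600 0.1, and start logging.

A healthy trace will not guarantee quick colonies back on blood agar. I will schedule the endpoint counts for no earlier than 72 hours after plating.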